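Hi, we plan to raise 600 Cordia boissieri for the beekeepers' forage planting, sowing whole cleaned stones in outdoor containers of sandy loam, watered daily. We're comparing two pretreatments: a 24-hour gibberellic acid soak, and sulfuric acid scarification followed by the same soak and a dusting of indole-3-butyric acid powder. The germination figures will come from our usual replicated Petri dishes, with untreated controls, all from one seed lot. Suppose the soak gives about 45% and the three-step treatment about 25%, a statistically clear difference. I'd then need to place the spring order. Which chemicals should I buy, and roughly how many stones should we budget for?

We can start with the arithmetic: 600 plants need about 1,330 stones at 45%, or 2,400 at 25%, before nursery losses. A stone can hold more than one seed, so we should count stones yielding at least one seedling. One seed lot, replication and untreated controls make chance or seed quality poor explanations for the difference in the dishes.

Now we consider where the chemicals end up. Both groups take up gibberellic acid during the soak and carry it with them. The indole-3-butyric acid sits on the outside as a powder. In a dish it has nowhere to drain, so the emerging radicle meets a persistent dose of auxin, which at high concentration inhibits root elongation. Any acid left in the stony wall also stays close by. In sandy loam watered daily, those residues are diluted and washed downward, and the smaller auxin dose could be harmless or even helpful.

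So the 25% could reflect a penalty that the dish imposes on just one treatment. It could also reflect embryos injured by scarification, which would carry over outdoors. Our untreated controls cannot separate these explanations, since they receive neither acid nor powder. We cannot say that the ranking will reverse in containers, but statistical clarity in dishes does not exclude it, and even the 45% is not a measured rate of emergence through soil.

Ordering from the dish results thus carries a real risk of rejecting the better treatment and falling short of plants. We should buy gibberellic acid, which both treatments need, and hold off on bulk sulfuric acid and auxin until we have compared about 100 stones per treatment across several containers under the intended watering. Meanwhile, we should budget for roughly 3,000 stones plus 200 for that trial. This assumes 25% emergence and 80% survival, both planning guesses, and we can cut it to about 1,700 if either treatment reaches 45% in the containers.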